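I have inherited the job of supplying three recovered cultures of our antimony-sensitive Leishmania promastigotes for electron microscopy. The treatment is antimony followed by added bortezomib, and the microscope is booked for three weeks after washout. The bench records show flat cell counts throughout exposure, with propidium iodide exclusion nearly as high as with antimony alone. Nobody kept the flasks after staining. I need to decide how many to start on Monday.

My first thought was three and a spare, but nothing in those records shows that a treated cell can divide. Arrested cells can keep their membranes intact and never restart, even after a reversible inhibitor is removed. What I need is p, the probability that a whole culture regrows by my deadline.

Ideally I would wash independent pilot cultures, look weekly for motile, multiplying cells, and take the fraction positive at day 21, with a binomial interval. The booking leaves no time, so I will provisionally use 20–25% for this arrested line and regimen. That range is weakly supported, and this batch will be my check on it.

I want P[Binomial(n, p) ≥ 3] to be at least 0.90. This takes 20 flasks at p = 0.25 and 25 at p = 0.20. Twelve, from dividing three by 0.25, would fail about four times in ten.

I will start 25, plus antimony-only controls that should regrow. I will passage the positives to confirm them and keep the negatives in case they recover late.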